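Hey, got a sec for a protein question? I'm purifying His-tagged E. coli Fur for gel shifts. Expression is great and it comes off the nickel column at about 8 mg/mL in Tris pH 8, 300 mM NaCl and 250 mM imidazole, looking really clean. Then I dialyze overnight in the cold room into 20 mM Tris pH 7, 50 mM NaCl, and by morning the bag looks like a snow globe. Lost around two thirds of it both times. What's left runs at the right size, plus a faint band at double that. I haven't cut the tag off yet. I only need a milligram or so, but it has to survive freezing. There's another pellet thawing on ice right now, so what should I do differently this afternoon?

Keep the salt and pH up, and skip the overnight dialysis. Most likely you're crashing concentrated Fur by dropping to 50 mM NaCl while moving closer to its isoelectric point. Leached nickel may add to that by bridging the tags as the imidazole leaves.

Run the column as before, with 0.5 mM TCEP in the buffers. Dilute the eluate straight away to 1 to 2 mg/mL and desalt on a PD-10 into 20 mM Tris pH 8, 300 mM NaCl, 10% glycerol and 1 mM TCEP. If you have to dialyze, use that same buffer. The faint upper band is probably a disulfide-linked dimer, and should fade with fresh reducing sample buffer.

If it still clouds, test small portions with 500 mM NaCl or with 1 mM EDTA added before desalting. Rescue by EDTA points to nickel, but keep exposure brief because Fur needs its structural zinc. If neither helps, cleave the tag.

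Spin hard for ten minutes, measure the supernatant, then flash-freeze 20 µL aliquots for storage at minus 80. Thaw one tomorrow and spin it to check recovery. For gel shifts you'll dilute it so far that the salt hardly matters, but remember about 100 µM manganese chloride in the binding mix, gel and running buffer, with no EDTA.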